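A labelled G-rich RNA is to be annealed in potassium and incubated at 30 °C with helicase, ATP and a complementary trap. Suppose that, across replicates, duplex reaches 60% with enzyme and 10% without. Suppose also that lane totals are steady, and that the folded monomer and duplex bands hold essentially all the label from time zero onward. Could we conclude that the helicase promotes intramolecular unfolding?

The inference runs from a product back to one particular precursor. Such reasoning exaggerates whenever something else feeds the same product. In quadruplex assays, the other source can be an intermolecular form, which may supply all the duplex while the intramolecular fold stays shut. That is why unfolding is judged by the monomer's declining share of the whole lane when both are present.

For this error to occur, however, a second pool of labelled RNA must exist. Here two bands account for the label throughout, including at the start. Every gain in duplex must therefore be a loss of folded monomer.

Use the ordinary ratio D/(D + M), where D and M are the duplex and monomer intensities, since its denominator already is the whole lane. Report 60% beside the 10% control, and conclude that the helicase promotes opening of the intramolecular quadruplex.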